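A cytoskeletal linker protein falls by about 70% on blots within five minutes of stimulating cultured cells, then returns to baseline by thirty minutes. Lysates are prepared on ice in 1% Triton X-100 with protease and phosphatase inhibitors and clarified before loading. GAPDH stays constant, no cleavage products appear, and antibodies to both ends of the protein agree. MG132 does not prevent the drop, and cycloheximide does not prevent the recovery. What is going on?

The protein is most likely moving temporarily into the Triton-insoluble cytoskeleton, which you discard when clarifying. Recovery without new synthesis argues strongly against degradation, and soluble GAPDH would not reveal the shift.

Repeat at 0, 5, 15 and 30 minutes, dissolving each pellet in SDS buffer with sonication and loading equal cell equivalents beside the supernatants. Lyse parallel wells directly in hot 2% SDS. A constant total with a reciprocal rise in the pellet confirms it. Latrunculin pretreatment can then test for actin dependence.

If the total also falls, check for a phosphorylation-shifted band or smear, and treat a Triton lysate prepared without phosphatase inhibitors with lambda phosphatase. Masking of both epitopes is much less likely.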